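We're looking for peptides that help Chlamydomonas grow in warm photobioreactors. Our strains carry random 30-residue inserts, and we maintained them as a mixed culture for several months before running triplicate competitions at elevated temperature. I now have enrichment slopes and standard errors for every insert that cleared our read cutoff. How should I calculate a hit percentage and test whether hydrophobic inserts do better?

Sort the inserts into families by sequence similarity before you count hits. Months of propagation can surround a founder with mutants that clear your cutoff in all three reactors. Counting each separately gives that founder many votes, pulling the percentage toward its fate and making the interval too tight.

Plot pairwise residue mismatches, including fixed flanks, using edit distance where lengths vary. Unrelated inserts should differ at around 28 positions, whereas relatives may differ at one or two. Try a series of single-linkage cutoffs and use one within a stable stretch. Failing that, inspect alignments and show how the answer varies. Check where your apparent hits fall, since family sizes cannot be predicted beforehand.

Let the member with the lowest standard error speak for each family. Base the percentage and interval on how many families have a significantly rising representative, and report sequence and family counts. Test hydrophobicity with a family random effect, then repeat using only representatives.

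Your conclusions will concern detectable families and their growth relative to the mixed culture.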